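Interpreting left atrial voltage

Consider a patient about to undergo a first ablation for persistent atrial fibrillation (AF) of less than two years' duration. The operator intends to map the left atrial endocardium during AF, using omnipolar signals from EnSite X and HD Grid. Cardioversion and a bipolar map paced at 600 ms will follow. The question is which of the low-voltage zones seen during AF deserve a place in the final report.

A zone that disappears during slow pacing has not been shown to be artefact. Fast pacing roughly halves the voltage at such sites without any AF, and about 90% of these zones return at 250 ms.

Confirmation therefore requires two bipolar maps before ablation, one at 600 ms and one at 250 ms. Catheter, settings and pacing site are held constant, and only beats with 1:1 capture are accepted. Low voltage is defined as below 0.5 mV, and the overlap that counts as a match is chosen beforehand.

An AF zone that is low at 600 ms is termed fixed. One that is normal at 600 ms but low at 250 ms is termed functional, and one that is normal at both remains unconfirmed. When fast pacing loses capture or restarts AF, a zone that was normal at 600 ms is recorded as probably functional but untested.

Functional zones may mark remodelled tissue, although this is unproven. The report should list them apart from fixed zones and describe them simply as rate-dependent low voltage.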